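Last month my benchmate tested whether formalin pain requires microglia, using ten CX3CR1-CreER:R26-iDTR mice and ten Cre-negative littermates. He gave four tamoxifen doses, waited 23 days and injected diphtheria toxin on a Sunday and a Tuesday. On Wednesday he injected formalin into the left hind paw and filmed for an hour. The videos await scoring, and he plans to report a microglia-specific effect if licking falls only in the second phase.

He should repeat the experiment with formalin on Friday, three days after the last dose. Those 23 days left dorsal root ganglion macrophages susceptible to the toxin, so Wednesday's mice probably lacked two populations that promote pain. By Friday, ganglion macrophage counts should have rebounded with spinal microglia still largely gone. His hoped-for pattern cannot distinguish the two, as macrophage removal can also blunt just the second phase. The timing is only lightly documented, so he must stain the tested animals and show depleted spinal cord alongside normally populated ganglia and paw skin.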